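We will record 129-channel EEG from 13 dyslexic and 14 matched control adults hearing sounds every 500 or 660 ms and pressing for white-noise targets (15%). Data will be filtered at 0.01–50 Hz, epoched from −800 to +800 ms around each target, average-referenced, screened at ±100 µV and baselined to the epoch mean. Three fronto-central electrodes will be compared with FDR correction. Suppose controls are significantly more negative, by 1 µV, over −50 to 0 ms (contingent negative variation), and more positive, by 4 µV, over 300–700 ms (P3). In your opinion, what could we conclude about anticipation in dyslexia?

Baselining to the epoch mean forces each waveform to average zero. A larger positive response after the target therefore pushes every other time point downward, including those before the sound.

Is that shift large enough to matter here? The P3 window occupies 400 of the 1,600 ms, so an extra 4 µV in controls contributes roughly 4 × 400/1,600 = 1 µV to their mean. Subtracting it makes controls about 1 µV more negative before the target, matching the supposed contingent negative variation effect in both size and direction. Differences elsewhere in the epoch could alter that estimate, but FDR correction cannot remove a systematic offset.

This result would not establish weaker anticipation in dyslexia, because identical anticipation with a smaller P3 could produce it. The evidence supports a difference in the response to targets.

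Reanalyse with a baseline entirely before the target, placed with the preceding sound at −500 or −660 ms in mind. Better still, compare the pre-target slopes at each rate, since a constant offset cannot change a slope. A steeper negative ramp in controls would support an anticipatory difference.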